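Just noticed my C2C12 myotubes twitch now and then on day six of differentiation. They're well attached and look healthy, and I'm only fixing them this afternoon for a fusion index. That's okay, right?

Yes, that's fine. Spontaneous twitching is normal in C2C12 myotubes by day six and shows that they've matured enough to assemble working contractile machinery. It won't affect your fusion index, so fix this afternoon as planned.

Just handle them gently, as contracting myotubes can peel off during washes. Rinse once with warm PBS containing calcium and magnesium, pipetting down the wall of the well, then fix in 4% paraformaldehyde for 10 to 15 minutes at room temperature. After three gentle washes, they'll keep in PBS at 4°C for several days.

For the index, stain for myosin heavy chain (MF20 works well) with DAPI, and count the percentage of all nuclei that lie within positive cells containing at least two nuclei. Some labs use three, so state your cutoff. Five to ten fields per well, chosen in the DAPI channel so that the big myotubes don't draw your eye, is usually plenty.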